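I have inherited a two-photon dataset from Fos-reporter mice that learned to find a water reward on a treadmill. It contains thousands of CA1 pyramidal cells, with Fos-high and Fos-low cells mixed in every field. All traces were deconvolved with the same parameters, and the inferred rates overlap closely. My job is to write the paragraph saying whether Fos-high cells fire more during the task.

Each trace arises because spikes admit calcium and the indicator turns that calcium into light. Its size therefore reflects both the firing and the fluorescence that each spike yields. In slices, Fos-induced CA1 cells yield less per spike than their non-induced neighbours, although kinetics and intrinsic electrophysiology are similar. Our common parameters probably undercount Fos-high spikes, so the overlap points towards more firing in those cells, or a different pattern. Having thousands of cells only makes a biased estimate more precise.

There is no established factor that I can borrow, so this is my plan.

1. I will record neighbouring induced and non-induced cells in current clamp while imaging, using our indicator and expression method.
2. I will trigger known spike counts, including bursts, and compare peak ΔF/F, integrated ΔF/F and decay at every count.
3. I will divide the Fos-high integrated signal per spike by the Fos-low value to obtain g.
4. If responses are roughly linear, I will divide the task's high-to-low ratio of integrated ΔF/F per second by g, propagating uncertainty across mice. A hypothetical g of 0.8 would turn equal signals into 25% more spikes. If g changes with spike count, I will give a range.
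5. I will bring the calibration traces to our in vivo noise level, deconvolve them, and compare the fraction of spikes recovered in each group, since thresholds may deepen the undercount.

I will also report transient rate, amplitude, duration and integral separately, because event counts would miss longer transients.

The evidence for this bias is thin, comes from slices of one reporter line, and has no known mechanism. Separating spike number from pattern during the task would take electrophysiology. Until we calibrate, my paragraph will say: "Inferred rates were similar, but true firing may be higher in Fos-high cells, because Fos-induced cells give smaller spike-evoked transients ex vivo."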